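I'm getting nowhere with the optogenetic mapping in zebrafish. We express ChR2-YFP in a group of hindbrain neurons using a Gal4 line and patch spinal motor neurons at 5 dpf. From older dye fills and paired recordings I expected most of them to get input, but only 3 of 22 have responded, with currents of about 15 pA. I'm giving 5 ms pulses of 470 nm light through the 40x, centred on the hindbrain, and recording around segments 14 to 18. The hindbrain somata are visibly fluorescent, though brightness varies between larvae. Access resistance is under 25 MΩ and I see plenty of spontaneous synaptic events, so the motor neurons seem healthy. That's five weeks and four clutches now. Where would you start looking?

I'd first check that the light makes the hindbrain neurons spike, since visible YFP doesn't guarantee it. Record them cell-attached using your usual pulse.

1. If spiking is unreliable, measure power at the sample, aim for roughly 5 to 10 mW/mm², and try 10 to 20 ms pulses. Use the brightest larvae, or switch to CoChR.
2. If they spike, you may be recruiting too few, as the 40x covers a small field. Try a 10x or an optical fibre.
3. If that fails, the line may label the wrong cells or axons that end early. Trace the YFP, backfill from the cord, and patch around segments 5 to 8.

Also check that your holding potential is well away from chloride reversal, which would hide inhibitory input.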